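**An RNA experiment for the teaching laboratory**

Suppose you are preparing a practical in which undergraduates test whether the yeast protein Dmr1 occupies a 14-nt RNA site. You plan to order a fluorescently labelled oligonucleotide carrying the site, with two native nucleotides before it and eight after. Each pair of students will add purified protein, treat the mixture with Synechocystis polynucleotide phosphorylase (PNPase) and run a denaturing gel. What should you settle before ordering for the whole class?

Settle where the RNA ends. In vitro, Dmr1 can bind a short site with these flanks and still let PNPase degrade it, so students could wrongly conclude that nothing binds. Removing both flanks gives at least partial protection.

Order the bare site too. Results differ between labs, so rehearse with both RNAs side by side. Score full-length survival against a lane containing Dmr1 but no PNPase, and confirm that RNA disappears in controls with BSA or a nonbinding sequence. If only the bare site is protected, build the practical around it.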